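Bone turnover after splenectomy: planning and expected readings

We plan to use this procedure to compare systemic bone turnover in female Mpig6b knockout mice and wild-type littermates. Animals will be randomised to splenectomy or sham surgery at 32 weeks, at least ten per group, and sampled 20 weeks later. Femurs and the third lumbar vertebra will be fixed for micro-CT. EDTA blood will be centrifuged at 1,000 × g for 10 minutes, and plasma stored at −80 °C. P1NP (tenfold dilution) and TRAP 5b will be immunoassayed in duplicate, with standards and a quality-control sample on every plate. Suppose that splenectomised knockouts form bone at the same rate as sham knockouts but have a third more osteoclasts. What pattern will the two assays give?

P1NP is released as type I collagen is laid down, so it follows bone formation. TRAP 5b is secreted by osteoclasts and follows their number more closely than their resorptive activity. If the results proved misleading despite good standards and quality controls, the cause would lie in something those controls cannot see, such as where the markers came from or the matrix carrying them.

One possibility is that plasma P1NP, which pools the whole skeleton, conceals a local change in vertebral formation. That would require a change too small to move the total, or one offset elsewhere. It would matter for a claim about the vertebrae, but the aim here is systemic turnover, and formation is stipulated to be equal. Pooling therefore suits the question, and micro-CT will separately show any net structural differences at the two sites.

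Another possibility is interference from EDTA, since TRAP is an iron-containing enzyme and many immunoassays read its activity, while kit controls may be in a different matrix. However, its iron is tightly bound, and capture assays wash the plasma away before substrate is added. Both groups also receive the same anticoagulant, so a modest proportional loss would preserve their ratio. Erasing the difference would take near-complete signal loss or a bias between groups. Neither is likely with consistently filled tubes, although the kit's accepted sample types should be confirmed before collection.

The expected pattern is therefore similar P1NP in the two knockout groups and higher TRAP 5b after splenectomy, by roughly a third if output per osteoclast is unchanged and the increase is skeleton-wide. This would indicate more osteoclasts without a matching rise in formation. It would not by itself establish a third more resorption, which would need an activity marker such as CTX-I.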